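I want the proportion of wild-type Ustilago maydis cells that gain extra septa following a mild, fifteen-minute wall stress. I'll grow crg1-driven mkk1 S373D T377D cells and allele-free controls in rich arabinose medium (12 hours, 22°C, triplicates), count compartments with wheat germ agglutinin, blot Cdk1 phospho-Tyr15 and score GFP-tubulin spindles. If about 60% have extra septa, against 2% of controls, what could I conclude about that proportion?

Consider what each cell experiences. Once in arabinose, the engineered cell induces crg1 and accumulates a phosphomimetic Mkk1 that needs no upstream signal and cannot be switched off by dephosphorylating those sites. It then spends most of twelve hours, several normal generations, with its wall integrity pathway driven continuously. Any disturbance of cell cycle timing or cell separation has repeated opportunities to leave a septum, and those septa remain to be counted.

A wild-type cell under mild stress instead activates its normal amount of kinase, subject to phosphatases and feedback, and begins recovering when the stress ends. Fifteen minutes is a small fraction of its cycle. It may pause and reinforce its wall, and probably only cells near a susceptible stage could be diverted into abnormal septation. Real stress also engages responses that the allele bypasses. For 60% to carry over, this brief pulse would have to act like many hours of forced signalling, yet the durations differ almost fiftyfold and the strengths are unmatched. The Cdk1 blot and spindle scores can describe the engineered state, but cannot calibrate that difference.

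Arabinose or growth at 22°C could also affect septation, but the controls share both, and their 2% rules these out as the main cause.

The result would therefore show that prolonged expression of activated Mkk1 is sufficient to produce extra septa in about 60% of cells. It would give no estimate of the wild-type proportion after brief stress, since neither group received that treatment. That proportion is probably much lower and may be near baseline. To measure it, expose wild-type cells to the intended stress for fifteen minutes, wash it out, and count septa immediately and at intervals over one or two cell cycles, alongside mock-treated cells washed identically. An early blot for phosphorylated Mpk1 would confirm that the stress activated the pathway.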